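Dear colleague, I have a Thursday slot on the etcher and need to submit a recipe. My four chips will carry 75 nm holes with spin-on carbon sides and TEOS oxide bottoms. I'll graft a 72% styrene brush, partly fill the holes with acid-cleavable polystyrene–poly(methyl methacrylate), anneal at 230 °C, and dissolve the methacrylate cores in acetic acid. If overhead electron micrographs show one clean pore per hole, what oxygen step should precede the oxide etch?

Give up one chip for transmission electron microscopy cross-sections before Thursday. In this stack, the acid leaves tens of nanometers of polymer under each pore. Overhead images miss this plug, so a token clean leaves the oxide covered.

Measure the plug, divide by your directional oxygen etch rate inside the holes, and add overetch. Confirm that enough mask will remain.

The likely culprit is that the brushed walls attract polystyrene while the floor attracts methacrylate. If wetting tests confirm that floor preference, try a neutral floor next and section again. For Thursday, submit the calculated time.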